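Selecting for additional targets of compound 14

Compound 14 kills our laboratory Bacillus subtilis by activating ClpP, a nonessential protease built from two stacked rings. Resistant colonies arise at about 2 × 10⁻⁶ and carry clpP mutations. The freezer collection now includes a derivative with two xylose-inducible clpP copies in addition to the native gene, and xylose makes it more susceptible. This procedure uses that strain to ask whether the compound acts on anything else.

1. Immunoblot ClpP in both strains, with and without xylose, each with and without compound. Estimate each locus's share during exposure, because drug stress can induce the native promoter until it swamps both additions. Greater susceptibility does not prove that mutations are masked.

2. Plan for the parent's frequency, which gives 200 colonies per 10⁸ cells. Cubing the frequency predicts none, but ordinary assembly-defective subunits can trap normal ones in inactive rings, so one mutation can suffice.

3. Pilot independent cultures at 10⁷ to 10⁸ cells per plate beside the parent. If the frequencies match, reconsider the design, since scaling up will mostly supply more clpP mutants.

4. Measure minimal inhibitory concentrations over a wide range, using about 10⁴ cells to avoid preexisting mutants. High resistance provisionally implicates the most expressed copy, and intermediate resistance a weaker one.

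5. Sequence each copy and promoter separately in both classes. Only isolates with all three intact merit genome sequencing.

The evidence for this behavior is narrow, so let your pilot decide whether it holds here.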